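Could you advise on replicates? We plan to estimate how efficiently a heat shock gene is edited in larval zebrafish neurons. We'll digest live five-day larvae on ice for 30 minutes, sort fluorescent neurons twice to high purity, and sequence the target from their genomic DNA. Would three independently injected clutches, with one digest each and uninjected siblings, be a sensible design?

The usual concern would be other cell types diluting the neurons, but your double sort covers that.

You are also putting living cells through rough treatment just before measuring them. Cells react quickly to such treatment, and the reaction misleads whenever it changes the quantity being measured. Larval cells transcribe heat shock genes even on ice, so if you were counting this gene's transcripts, the cold digest could overstate its native expression. You would then want 4-thiouridine labeling during digestion, with an intact labeled control.

Your measurement, however, is the fraction of DNA copies carrying an edit. The neurons may well transcribe the gene in the tube, but extra RNA doesn't change that fraction. Go ahead with one cold digest per clutch. Treat each clutch as a replicate, use the siblings to estimate sequencing error, and report all three editing fractions with their mean.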